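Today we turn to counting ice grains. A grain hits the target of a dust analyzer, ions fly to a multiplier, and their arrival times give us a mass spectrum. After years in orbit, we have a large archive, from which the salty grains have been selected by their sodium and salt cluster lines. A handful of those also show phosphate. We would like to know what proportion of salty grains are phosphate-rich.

You will be tempted to divide the handful by the whole class. But think about how a spectrum got into that class. Recording begins either on the impact charge or when an abundant ion reaches the multiplier. In the second case, we lose that ion and everything lighter, which for salty grains usually means losing Na⁺ at 23 u. Chloride and carbonate grains still announce themselves through their clusters. Phosphate grains lack those clusters, so they can be filed elsewhere. Demanding clean peaks at 125, 165 and 187 u won't help, because the gap is at low mass.

First, assign each spectrum its trigger mode, using the metadata or the presence of the early lines, and tabulate subtype against mode.

Second, work out f, the fraction of the salty class triggered on impact. Luck alone would put all k phosphate spectra in that mode with probability f^k. If only most are there, use the binomial tail.

Third, and this is what changes the answer, if the association is strong, keep only impact-triggered spectra above and below the fraction bar. With k phosphate spectra among N salty ones remaining, p = k/N, and its standard error is √[p(1−p)/N]. For small counts, use an exact binomial interval. If roughly a third of your class remains, expect the share to rise about threefold, but measure your own factor.

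Fourth, recount the other subtypes in this subset before forming ratios. Multiplying a raw carbonate-to-phosphate ratio by f is only approximate.

Fifth, give the unrestricted fraction as a conservative figure, and ask whether your conclusions survive it.

Now, the evidence here is slim, and the mechanism is inferred. We also assume that all subtypes trigger on impact equally readily, and we overcorrect if phosphate grains do so more often. So cut away everything up to and including Na⁺ from your complete spectra and classify them again. Then look for phosphate among ion-triggered spectra outside the salty class.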